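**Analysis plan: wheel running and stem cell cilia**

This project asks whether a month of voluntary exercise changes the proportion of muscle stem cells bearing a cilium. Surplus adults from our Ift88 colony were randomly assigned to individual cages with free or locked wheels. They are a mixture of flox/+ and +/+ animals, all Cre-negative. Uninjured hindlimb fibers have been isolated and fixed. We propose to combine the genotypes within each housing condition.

The genotypes will be combined as proposed. Pooling becomes a problem when Cre has deleted the floxed allele in muscle stem cells, since cells left with one Ift88 copy can show poorer ciliation and regeneration and thus depress a control mean. These mice have no Cre. Their floxed allele is intact, and both genotypes have two working copies. Neither housing group carries the recombinase, so there is also no Cre effect to control for.

We will stain approximately 20 fibers per animal, with a minimum of four animals per condition. PAX7 will identify stem cells, FOP the ciliary base, and detyrosinated tubulin the shaft. A scorer blinded to housing will record each cilium as missing, below 1 µm, or longer. Cells with FOP but no shaft will be entered as unciliated.

The outcome will be each mouse's percentage of ciliated stem cells. We will compare runners with locked-wheel controls by Welch's t test and report the mean difference with its 95% confidence interval. No adjustment for gene dosage is needed.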